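A control that does a little of what the treatment does makes the treatment look weaker. Fly larvae whose neurons are silenced with tetanus toxin, for example, lose attraction to pheromones. Larvae expressing the inactive toxin can lose some too, possibly through indirect toxicity, so using them as "normal" understates the deficit. Any disabled copy of a treatment may carry such effects.

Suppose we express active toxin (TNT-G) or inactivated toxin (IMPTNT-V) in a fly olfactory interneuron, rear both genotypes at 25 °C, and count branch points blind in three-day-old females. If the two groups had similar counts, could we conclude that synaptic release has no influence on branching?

Here too, the only baseline is itself an intervention, and whatever it shares with the treatment cancels. Branch counts replace attraction, and similar counts could mean that neither construct changed them or that both did.

Limited evidence shows that IMPTNT-V can slightly alter branching, perhaps through residual activity. Before accepting a null result:

1. Run reporter-only flies (R) alongside IMPTNT-V (I) and TNT-G (T), matching driver and background.
2. Count dendrites and terminals separately.
3. Report T − R, I − R and T − I with confidence intervals.
4. Call IMPTNT-V neutral only if the interval for I − R excludes shifts that matter.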